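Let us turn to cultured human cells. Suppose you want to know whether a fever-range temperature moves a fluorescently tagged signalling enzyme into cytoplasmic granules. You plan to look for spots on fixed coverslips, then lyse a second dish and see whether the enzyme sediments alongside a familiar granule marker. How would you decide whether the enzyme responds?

A sedimenting marker speaks only for itself. In mildly heated budding yeast, Tpk3-GFP shows foci after fixation but, unlike Pab1, needs crosslinking to show pellet enrichment. That finding comes from yeast, so in human cells you must test it. Prepare heated and unheated samples with and without crosslinking before lysis. Start from the yeast conditions of 1% formaldehyde, an hour in ice water, and a 0.1 M glycine quench. Remember that fixing might create the very clusters you seek. Watch living cells too, and require heat-induced spots there before concluding recruitment from fixed material.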